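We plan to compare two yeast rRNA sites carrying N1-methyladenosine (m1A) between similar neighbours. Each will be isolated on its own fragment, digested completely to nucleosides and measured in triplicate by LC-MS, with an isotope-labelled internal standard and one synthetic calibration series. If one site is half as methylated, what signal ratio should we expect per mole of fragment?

You are applying one calibration to two sources, which misleads when they differ from the standard in something that governs the response. Gene delivery doses set on ordinary cells, for instance, overpredict entry into cells carrying only the vector's poorer receptor.

For m1A, that danger arises in reverse transcription. Equally methylated sites with similar neighbours can give very different stops and mismatches, possibly because of folding, so a weaker signal cannot establish less methylation.

But that requires an enzyme copying a strand. After your digestion, m1A from either site is the same free nucleoside as your calibrant. Expect a normalised ratio of about one to two, and read it directly as the occupancy ratio.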